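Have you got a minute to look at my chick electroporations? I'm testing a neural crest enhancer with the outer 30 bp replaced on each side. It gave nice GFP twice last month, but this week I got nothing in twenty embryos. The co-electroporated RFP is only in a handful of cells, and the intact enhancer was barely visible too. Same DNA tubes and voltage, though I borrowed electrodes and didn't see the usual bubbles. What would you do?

My bet is that the borrowed electrodes delivered too little current. Sparse RFP, a weak intact enhancer and no bubbles all point to poor delivery, so this batch says nothing about your modified enhancer.

Before using more eggs, pulse the electrodes in a drop of Ringer's or PBS at your usual spacing and settings. You should see fine bubbles, especially at the negative electrode. Compare with your old pair if you can, and check the current or resistance readout if there is one. Then work through these causes:

1. The electrodes may be coated or poorly connected. Dried albumen insulates well, so soak the tips, brush them gently with detergent and rinse thoroughly. Check continuity from plug to tip with a multimeter while flexing the leads, and replace anything intermittent.
2. The geometry may differ. A wider gap weakens the field at the same voltage, and less exposed metal reduces the current. Match your old spacing, or scale the voltage to the gap, testing survival on a few embryos first.
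3. Contact with the embryo may be poor. If you get bubbles in saline but not at the embryo, add enough Ringer's to wet both tips, and clean them between embryos.
4. The pulse generator may be at fault. If a known good pair also gives no bubbles, check that nobody has changed the pulse length or number, then swap the cables and finally the unit.

Once the bubbles return, confirm the polarity, since DNA moves toward the positive electrode and borrowed leads may be reversed. Electroporate five or six embryos with the intact enhancer plus RFP, alongside a similar number with your test construct, and score GFP only in those with good RFP in the neural crest.

If bubbles are normal but RFP stays sparse, check with Fast Green that the DNA stays in place and pulse immediately after injection. Only then would I run the plasmids on a gel and make fresh preps.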